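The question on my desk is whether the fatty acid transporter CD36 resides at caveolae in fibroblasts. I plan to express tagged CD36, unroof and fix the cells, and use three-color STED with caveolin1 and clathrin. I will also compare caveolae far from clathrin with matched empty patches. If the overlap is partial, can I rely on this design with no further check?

For seeing whether tagged CD36 sits at clathrin sites, yes. For establishing that a clear excess over matched patches is due to neither chance nor neighboring clathrin, also yes. For calling CD36 caveolar, I need confirmation.

The raw percentage certainly won't do. In fixed, unroofed fibroblasts, tagged EHBP1 is a real caveolar protein overlapping around a fifth of caveolin1 spots. Nearly that share is also reached by an overexpressed dynamin2 mutant that correlative imaging finds mainly at clathrin sites, with little or none at caveolae. Spillover from adjacent clathrin is only a proposed explanation, and three colors have not been shown to score caveolae more accurately than two. So the patch comparison has to carry the argument.

I'll stain clathrin heavy chain with Thermo Fisher MA1-065, diluted 1:2000, and outline caveolae one by one. From several cells I'll collect several hundred that lie far from clathrin. I'll begin with 150 nm from edge to edge, treating that as a provisional setting.

Next I'll draw patches of the same size, free of caveolae and just as far from clathrin, and use one CD36 threshold for both sets. If the caveolae don't clearly win, my report will say that association was undetectable away from clathrin, with overlap beside clathrin left open.

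If they do win, I have evidence about the tagged protein at caveolin1 spots. I then need to stain endogenous CD36, image it by STED, prepare platinum replicas of those membranes, and align the electron micrographs. That shows whether the native protein lies on structures that really are caveolae. A blank result would not exclude rare or brief binding.

I'll keep the three-color design, set aside untransfected cells for replicas, and describe CD36 as caveolar only if that last stage agrees.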